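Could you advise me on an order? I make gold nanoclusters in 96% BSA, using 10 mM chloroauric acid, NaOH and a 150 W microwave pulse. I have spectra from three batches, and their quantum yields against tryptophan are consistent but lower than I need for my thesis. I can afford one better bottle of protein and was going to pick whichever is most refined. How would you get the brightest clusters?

The quantum yield of these clusters depends on two separate properties of albumin: it rises substantially with protein purity and modestly with bound fatty acid. The most refined bottle is often defatted, so it gains on the first count while giving a little back on the second.

Your priority is to replace the 96% material with ≥98%. If you want to leave your procedure alone, buy that purity in a form that has not been defatted.

Since you want the maximum, though, buy ≥98% defatted and supplement it with palmitic acid. Multiply the BSA mass by 6 × 256/66,400 to get the dose. Three fresh 40 mg batches, pooled, would need 2.8 mg, or 185 µL at 15 mg/mL in ethanol. You can add it as soon as synthesis finishes, and should gain about 25% relative to the unsupplemented clusters.

That estimate may not transfer to your supplier. First split one preparation and try 0, 1, 2 and 6 equivalents with identical ethanol volumes. Read them together, because refrigerated clusters brighten for about four days and then fade.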